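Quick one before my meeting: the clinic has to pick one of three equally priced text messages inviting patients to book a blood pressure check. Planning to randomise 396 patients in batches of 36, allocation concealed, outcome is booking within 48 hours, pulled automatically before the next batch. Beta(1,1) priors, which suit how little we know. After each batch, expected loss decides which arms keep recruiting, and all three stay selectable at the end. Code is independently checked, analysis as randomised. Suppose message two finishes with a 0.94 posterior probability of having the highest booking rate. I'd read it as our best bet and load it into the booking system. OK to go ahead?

The first thing to check is whether any bookings go missing between sending a text and updating the model. Slow responders could be miscounted as failures in an adaptive trial, but your 48-hour outcome is pulled before the next batch, so each decision uses complete results. Undelivered or unread texts stay in their randomised arm, as they should when you are choosing what to send. Booking is not attendance, but it is the outcome you set out to improve.

Repeated looks might seem to undermine the 0.94. However, when recruitment decisions depend only on recorded data, the posterior remains valid under your model and priors without a correction for looking. Beta(1,1) adds the equivalent of just two patients per arm and reflects your stated uncertainty. An unlucky message could stop recruiting early, but it keeps its wide posterior and remains selectable, so that uncertainty is already counted in the 0.94.

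Changes over time could matter if one message recruited mainly during an unusually good booking period. Yet eleven batches with 48-hour outcomes could finish in roughly a month, the active arms are randomised concurrently, and nothing you describe suggests a shift in patients or appointment availability. I wouldn't redesign around that possibility.

The winner's observed booking rate may be somewhat flattering, and 0.94 does not tell you that its advantage is large. That would matter if you were promising a particular gain or paying extra for it. Here you must choose one of three equally priced messages, so even a small advantage is worth taking. Probability of being best and expected loss can occasionally favour different options, but that is unlikely at 0.94.

Go ahead as planned, and load message two if that is the result. I'm confident that "best bet" is the right reading, with about a 6% chance under your model that another message is better.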